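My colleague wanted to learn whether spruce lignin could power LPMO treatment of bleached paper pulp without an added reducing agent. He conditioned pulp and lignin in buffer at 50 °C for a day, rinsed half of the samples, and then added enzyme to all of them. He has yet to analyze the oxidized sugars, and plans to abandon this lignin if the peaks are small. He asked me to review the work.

Repeat the experiment with fresh lignin, pulp and enzyme added together before making that decision. Neither existing set gives the lignin its best chance.

Rinsing removes the soluble phenolics thought to shuttle electrons, and the remaining solid may support almost no oxidation. The unrinsed set looks like a safe control, but warm conditioning with cellulose can itself diminish the yield. Whether the lignin or the cellulose changes is unknown. Small peaks in both sets could therefore reflect the preparation.

For the repeat, he should portion out dry lignin to give 10 mg/mL, add pulp and buffer, and follow promptly with enzyme, working at the same pace for each sample. All liquid and solids should stay in for the 24-hour reaction. He also needs controls without enzyme and without lignin, plus a 1 mM ascorbate reference.

Not every lab sees a conditioning penalty, and the supporting data are sparse. He can settle it for spruce by including conditioned, unrinsed replicates with equal enzyme exposure. Conditioning is acceptable only if their blank-corrected oxidized peak area comes close to the fresh value or surpasses it.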